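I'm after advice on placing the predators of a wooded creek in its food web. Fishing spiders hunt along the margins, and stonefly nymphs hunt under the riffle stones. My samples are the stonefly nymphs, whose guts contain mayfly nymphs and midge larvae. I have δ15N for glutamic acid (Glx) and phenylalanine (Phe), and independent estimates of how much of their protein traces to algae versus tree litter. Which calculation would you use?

Use the conventional one:

Trophic position = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64

Set β = 3.4f − 8.4(1 − f), with f as each nymph's algal share.

An extra term would be needed for the fishing spiders, because spiders appear to enlarge Glx−Phe by about 1.9‰ rather than 7.6‰ and consequently score about 0.75 too low. You sampled insects that eat other insects, so no spider lies between the producers and your tissue. Apply the normal enrichment to every step, including the stonefly's.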